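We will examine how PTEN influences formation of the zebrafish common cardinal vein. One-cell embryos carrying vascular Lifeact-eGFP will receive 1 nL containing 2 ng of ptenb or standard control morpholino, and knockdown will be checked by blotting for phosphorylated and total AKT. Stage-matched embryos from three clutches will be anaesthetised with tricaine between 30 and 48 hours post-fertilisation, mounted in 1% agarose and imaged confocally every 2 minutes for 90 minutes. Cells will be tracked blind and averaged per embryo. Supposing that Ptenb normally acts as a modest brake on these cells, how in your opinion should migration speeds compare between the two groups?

PTEN removes a phosphate from PIP3 and so opposes PI3K signalling. Reducing Ptenb should raise PIP3, AKT phosphorylation and Rac-driven protrusion in the endothelial cells that spread over the yolk to form the common cardinal vein. If Ptenb normally restrains these cells, losing it should let them advance faster.

The main thing to weigh is whether the knockdown can reveal that effect, since zebrafish also have ptena and morpholinos weaken as development proceeds. To erase the difference, Ptena would have to compensate almost completely, or Ptenb would have to recover before imaging. Morpholinos commonly remain effective through the first two days, and 2 ng is an ordinary dose. Remaining Ptena should limit the size of the response, but would not be expected to reverse it. A higher ratio of phosphorylated to total AKT would confirm that compensation is incomplete, at least across the embryo as a whole.

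The comparison itself is sound. Both groups share the injection, tricaine, agarose and illumination, and stage matching prevents a developmental delay from being read as a change in speed. Frames taken every 2 minutes are close enough to follow cells moving at very roughly tens of micrometres per hour, and 90 minutes should give measurable displacement. Blind tracking limits bias, while averaging per embryo avoids treating neighbouring cells in one sheet as independent observations. Showing the results by clutch will reveal how consistent the shift is.

I would expect cells in ptenb morphants to migrate modestly faster on average than those in stage-matched controls, with overlap between individual embryos in the two groups.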